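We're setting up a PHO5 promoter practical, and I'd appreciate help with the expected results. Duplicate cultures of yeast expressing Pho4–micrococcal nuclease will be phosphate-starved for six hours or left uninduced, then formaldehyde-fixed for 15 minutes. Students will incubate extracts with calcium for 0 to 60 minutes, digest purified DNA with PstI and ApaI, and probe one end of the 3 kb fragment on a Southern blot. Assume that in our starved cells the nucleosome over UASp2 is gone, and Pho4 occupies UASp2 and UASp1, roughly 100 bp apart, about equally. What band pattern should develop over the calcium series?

The starved samples should develop two shorter bands, roughly 100 bp apart, as the 3 kb parent band fades. One marks cleavage near UASp1 and the other cleavage near UASp2.

At zero minutes, expect essentially only the parent band, because the nuclease needs calcium. Both products should appear within the early time points and strengthen before levelling off. Some parent fragment will probably remain, since not every promoter carries an active, cross-linked fusion. Uninduced samples should stay largely uncut, perhaps with faint late cleavage, because Pho4 is mostly cytoplasmic in high phosphate.

The end probe detects the piece running from its restriction site to the nearest cut, so each band's length maps a cleavage position. If you probe from the upstream end, UASp1 gives the shorter band, while probing from downstream reverses the order. Each band may be broad or a close doublet because the nuclease can cut on either side of bound Pho4. Run the gel far enough to resolve a 100 bp difference.

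Could the UASp2 band simply come from nuclease reaching over from UASp1, or from randomly cross-linked protein? The tether reaches several nanometres, whereas 100 bp of extended DNA spans roughly 34 nm, so cutting should be concentrated beside the bound site. Randomly cross-linked fusion would give weaker background spread across accessible DNA. With UASp2 exposed and occupied as you specify, neither changes the expected pattern, and students can read that band as local Pho4 binding.

The two bands should be broadly comparable early on, although local sequence affects cutting and they need not match exactly. Towards 60 minutes, the shorter one may gain at the expense of the longer, because molecules cut at both sites are detected only as the shorter product.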